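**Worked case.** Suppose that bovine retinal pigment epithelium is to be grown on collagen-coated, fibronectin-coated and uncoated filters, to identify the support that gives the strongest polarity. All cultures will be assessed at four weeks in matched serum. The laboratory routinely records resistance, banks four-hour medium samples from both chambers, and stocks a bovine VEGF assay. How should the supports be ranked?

Unequal time in culture, a common confounder, is excluded by the shared endpoint. Less obviously, the banked samples would report on the cells from across the very materials being tested. An intervening layer may delay or retain a secreted molecule, and the shortfall is then easily blamed on its source.

Polarized porcine cells on coated filters can show level or inverted basal:apical VEGF at four hours, possibly for this reason, although the cause is unconfirmed. Bovine cells on these coatings may do likewise, which would unfairly favour uncoated filters.

The ranking should therefore come from a membrane marker, with VEGF as secondary evidence. Fix in 4% paraformaldehyde for 30 minutes, cryoprotect in sucrose, and stain 10 µm cross-sections with a BEST1 antibody validated for cattle. Compute fluorescence per signal area on each face, and divide basolateral by apical. An index above one alongside a flat VEGF ratio would show that the medium understates polarity here too. Order the supports by mean index across animals, treating differences within donor variation as ties.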